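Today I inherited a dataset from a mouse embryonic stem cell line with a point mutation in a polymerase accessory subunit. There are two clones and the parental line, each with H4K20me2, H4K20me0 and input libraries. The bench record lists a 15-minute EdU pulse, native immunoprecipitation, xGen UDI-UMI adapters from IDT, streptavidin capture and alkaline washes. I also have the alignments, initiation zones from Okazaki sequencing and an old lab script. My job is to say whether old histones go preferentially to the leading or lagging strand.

Before running that script, I need to know which physical strand its counts represent. These are SCAR-seq libraries, and the listed adapters are reported to give reads complementary to the nascent DNA. A new forward strand would therefore land in my reverse count. If I trusted a sketch of an ordinary Y-adapter, I could get the size of the effect right and name the wrong strand.

I will call the signal with read 1 mapping forward F, and the signal with read 1 mapping in reverse R. The score I want is **(R − F)/(R + F)**. I must read the script first, because its author may already have exchanged the strands, and another flip would undo that.

The rest of the calculation is routine. I will make 1 kb windows of counts per million for each strand and take a running mean with 30 windows on each side. Next I will subtract the corresponding stranded input, floor the values at zero, and discard windows with both strands under 0.3 counts per million. Then I can score the windows and average them around initiation zones. A trough on the left and a peak on the right will mean leading, and the reverse will mean lagging.

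How will I know that the orientation is right? The adapter claim is only a published note attributed to the manufacturer, with no explanation of why it happens. Agreement between my clones will not help. Neither will a flat parental line or H4K20me0 running opposite to H4K20me2, since all of those hold under either sign.

I will request an MCM2-2A H4K20me2 library made with the same kit and run it through the same code. It should show a strong leading preference. If it appears lagging, I will trace the strand handling and set the convention by that control. Until then my assignment is provisional, and even afterwards it will describe only relative occupancy.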